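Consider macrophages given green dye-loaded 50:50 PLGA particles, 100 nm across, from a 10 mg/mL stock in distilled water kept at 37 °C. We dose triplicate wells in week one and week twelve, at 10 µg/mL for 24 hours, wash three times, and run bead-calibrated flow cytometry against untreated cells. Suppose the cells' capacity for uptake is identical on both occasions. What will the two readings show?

The cytometer responds to green fluorescence associated with each cell, whether or not the dye is still inside a particle. Beads correct for instrument drift and untreated cells establish autofluorescence, but neither shows that the material dosed was the same on both occasions.

The main risk is that the stock changes. Fading alone could be modest for a stable dye kept dark, but the carrier is itself degradable. PLGA at 50:50 hydrolyses over roughly one to two months in water at 37 °C, and at 10 mg/mL without buffer, the acid produced lowers the pH and promotes further breakdown. Equal readings would require most particles to retain their size and dye for twelve weeks, which is very unlikely. Much of the stock will have become soluble fragments and aggregated residue, with the dye released or precipitated.

Released dye could also give a signal with no particle uptake at all. A hydrophilic dye would mostly wash away, leaving cells near background. A lipophilic one, such as coumarin 6, could enter membranes and survive three washes, so even bright cells would not establish uptake. Dosing particle-free filtrate would help reveal this contribution.

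Week one should therefore show a clear shift above untreated cells, while week twelve will most likely read much lower despite identical uptake capacity, with any remaining signal largely reflecting free dye or debris. A valid comparison needs aliquots lyophilised with a cryoprotectant, stored cold and dark, and freshly resuspended, with size and dye retention checked before each dose.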